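A biochemist would naturally assume that two purified proteins which fail to bind, whichever is fixed to the sensor chip, aren't partners. Today's reading says otherwise. A bait may recognise only single subunits of a protein that purifies as a dimer, probably because pairing buries the site. Splitting the dimer with acid can reveal the binding.

What I take from this is that one molecule can be detectable in one state of assembly and invisible in another.

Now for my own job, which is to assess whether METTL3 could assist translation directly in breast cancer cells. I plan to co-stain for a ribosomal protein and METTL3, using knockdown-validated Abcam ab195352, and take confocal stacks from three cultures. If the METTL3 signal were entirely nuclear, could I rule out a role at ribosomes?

I would be trusting a negative from a single binder, just where its target might be assembled differently. My antibody is the bait, nuclear METTL3 resembles the accessible subunit, and cytoplasmic METTL3 might resemble the dimer. I could discard a sound hypothesis because the very molecules that interest me go unstained.

So I could not rule it out. In fixed cells, ab195352 gives good nuclear staining and little or no cytoplasmic signal, although it passes knockdown validation and finds both pools on denaturing blots. Concealment by partners or conformation is only a proposal, and I have no established equivalent of the acid treatment. I'll use Proteintech 15073-1-AP instead, titrated against depleted cells so that haze doesn't pass for protein. Before interpreting the cytoplasm, I'll compare it with blots of clean fractions and with anti-tag staining of tagged METTL3 expressed in depleted cells.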